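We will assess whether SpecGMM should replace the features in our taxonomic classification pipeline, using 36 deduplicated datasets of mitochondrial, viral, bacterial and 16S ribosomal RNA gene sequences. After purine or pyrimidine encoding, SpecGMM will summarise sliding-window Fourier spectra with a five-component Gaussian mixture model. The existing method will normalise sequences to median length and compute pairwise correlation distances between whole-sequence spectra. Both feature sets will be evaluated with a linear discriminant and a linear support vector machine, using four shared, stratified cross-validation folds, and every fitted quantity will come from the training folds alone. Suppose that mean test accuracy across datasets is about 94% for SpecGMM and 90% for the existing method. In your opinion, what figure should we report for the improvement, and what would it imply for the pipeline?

The natural figure to report is a gain of about four percentage points in mean test accuracy, from 90% to 94%. Equivalently, error falls from 10% to 6%, a relative reduction of roughly 40%. Deduplication, shared folds and fitting on training data alone make this a fair comparison.

The ranking could depend on the classifiers, since a nonlinear model might extract more from the correlation distances. However, both feature sets face the same two standard classifiers, which fit their boundaries in different ways, and nothing suggests that either feature set is handicapped. A reversal with some other model would matter if you planned to deploy that model. For a pipeline using these linear classifiers, being easier to separate linearly is a real advantage of the features.

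The improvement therefore stands. Report four percentage points with the classifiers named, alongside the paired differences for the 36 datasets and an interval for their mean. On accuracy, the result supports replacing the existing features with SpecGMM.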